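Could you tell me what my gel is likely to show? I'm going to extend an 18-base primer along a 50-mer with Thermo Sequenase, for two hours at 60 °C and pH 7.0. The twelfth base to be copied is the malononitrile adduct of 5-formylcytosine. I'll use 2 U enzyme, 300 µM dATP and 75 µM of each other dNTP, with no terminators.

You have unequal supplies of nucleotides meeting a base that can pair in two ways. In any such contest the abundant substrate gains ground, whether or not the enzyme can easily build on the result.

This adduct has a reputation for reading as T, but at your pH the enzyme accepts G as well as A, and inserting A makes it pause. Your fourfold excess of dATP sends most strands that way. Expect prominent bands at around 30 nucleotides, at the expense of the 50-nucleotide product.

For cleaner read-through, drop dATP to 37.5 µM and raise dGTP to 150 µM, keeping dCTP and dTTP at 75 µM. Keep the two hours, because insertion at the adduct is slow. Some pausing may survive. If it's strong, lower the ratio again, watching for new stops where dATP runs short.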